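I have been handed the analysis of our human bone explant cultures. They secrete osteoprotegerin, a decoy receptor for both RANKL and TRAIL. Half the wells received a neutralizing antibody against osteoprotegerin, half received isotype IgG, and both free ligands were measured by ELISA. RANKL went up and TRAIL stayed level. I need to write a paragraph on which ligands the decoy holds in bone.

A rise in free ligand is roughly the bound pool times the fraction the antibody dislodges, ignoring turnover. That fraction can differ between ligands even where their binding sites overlap. My TRAIL reading could therefore come from a large pool that never came off.

Before writing, I need to see whether this antibody removes TRAIL that is already bound. I'll coat and block osteoprotegerin plates, then load TRAIL and RANKL in separate wells. Loading must come first, or I'll only learn whether the antibody prevents binding. Holding ligand constant, I'll add antibody near the culture dose, isotype IgG, or neither for about six hours, then wash and detect what remains. With unsaturated, background-subtracted signals, the fraction displaced is 1 − (antibody signal / isotype signal). I'll also confirm that each ELISA is unaffected by the antibody and loses signal with excess osteoprotegerin.

If TRAIL comes off, its pool may be small or quickly cleared after release. If it stays on, my paragraph will call the result inconclusive and propose measuring the complexes directly.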